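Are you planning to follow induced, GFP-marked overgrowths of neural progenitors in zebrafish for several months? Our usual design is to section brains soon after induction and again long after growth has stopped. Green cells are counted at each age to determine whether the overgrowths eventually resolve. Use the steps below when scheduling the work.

1. Read GFP totals as minimums. Arrested neural tumor cells can lose a reporter yet remain in place, as happens in flies, which is reason to check in fish.
2. Stain early and late sections for a progenitor marker such as Sox2, and inspect nongreen tissue too. A GFP outline would hide unlabelled clusters.
3. Process uninduced siblings alongside, because normal progenitors also stain.
4. Keep GFP if the counts agree. If induced clusters gain unlabelled cells, first try counting the excess marker-positive cells.
5. Record resolution only when that excess also shrinks.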